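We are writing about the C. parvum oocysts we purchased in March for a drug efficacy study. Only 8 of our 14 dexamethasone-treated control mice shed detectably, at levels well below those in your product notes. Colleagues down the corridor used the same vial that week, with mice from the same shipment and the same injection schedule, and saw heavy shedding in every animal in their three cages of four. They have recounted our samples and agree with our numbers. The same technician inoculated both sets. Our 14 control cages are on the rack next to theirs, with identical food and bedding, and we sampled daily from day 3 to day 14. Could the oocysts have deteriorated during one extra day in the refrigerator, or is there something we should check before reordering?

One extra refrigerated day is very unlikely to matter, so please hold off reordering. The likelier cause is housing: your 14 mice appear to occupy 14 cages, whereas your colleagues keep four per cage. Dexamethasone-treated mice housed alone can shed far fewer oocysts, or none detectably, after an inoculum that works well in groups. The reason is uncertain, though lack of re-exposure from cagemates may contribute.

We suggest confirming this by comparing single and grouped mice using one inoculum. If grouping restores shedding, house four per cage, randomize several whole cages to each arm and analyze by cage. For individual samples, place each marked mouse in a clean beaker for about ten minutes.

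If your study requires individual cages, pilot a roughly tenfold higher dose, though this may not compensate. Check also whether your cages are changed more often or have grid floors, since both reduce re-exposure.

If grouped mice also shed poorly, compare your dexamethasone preparation and dose with your colleagues', then consider fresh oocysts, particularly if the vial is now several months old.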